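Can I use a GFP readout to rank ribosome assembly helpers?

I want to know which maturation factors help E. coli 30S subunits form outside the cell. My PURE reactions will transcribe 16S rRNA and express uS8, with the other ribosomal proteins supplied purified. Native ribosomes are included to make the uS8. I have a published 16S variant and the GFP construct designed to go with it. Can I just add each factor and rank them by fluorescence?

Best answer: First find out whether your native ribosomes translate that GFP. Its orthogonal Shine–Dalgarno (SD) sequence is meant to exclude them, but results are mixed between labs, with leak ranging from undetectable to about 10% of normal expression. Subunits built from unmodified parts are weak, so leak could inflate or hide their signal.

1. Test the candidate reporter and a normal-SD reporter against native and engineered subunits separately. Include a blank without 16S.

2. Calculate leak as native output from the candidate divided by native output from the normal reporter. Calculate discrimination as engineered output divided by native output, both from the candidate.

3. If the pair leaks, one option is to give the reporter the pyrimidine-rich complement of the standard strong SD and replace the 16S anti-SD with its complement. Check antiparallel pairing and preserve spacing to the start codon. Leak can fall to background, about 2%. Retest with your own leader, since that figure has narrow support and some cytosine-rich sites translate well.

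4. Choose by low leak and high discrimination, even if another pair is brighter. Complemented subunits also read other messages, which is fine because you only need native ribosomes to ignore GFP. Keep a normal SD on the uS8 gene.

5. Start with 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein. Use templates at 20 nM for 16S, 2 nM for GFP and 4 nM for uS8. Include purified bS1, on which the complemented pair depends strongly.

6. Express uS8 for two hours before starting rRNA transcription, because late uS8 gives almost no active subunits. Read fluorescence over four hours at 37 °C.

7. Confirm that omitting the 16S template gives background with each factor. Also compare reactions with and without the protein template, remembering that extra templates compete for resources and that some ribosomal proteins are dispensable.

Then rank your factors.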